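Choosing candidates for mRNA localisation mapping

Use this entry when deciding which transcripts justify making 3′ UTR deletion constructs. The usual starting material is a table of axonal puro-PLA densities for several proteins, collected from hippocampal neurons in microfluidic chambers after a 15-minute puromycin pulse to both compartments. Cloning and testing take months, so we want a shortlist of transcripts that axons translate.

Labelling cell bodies alone can yield axonal puncta 750 µm away within 15 minutes. A high table entry could thus reflect exported protein, so retest candidates before cloning.

1. Apply puromycin only to axons (A). Require virtually unlabelled somata, which demonstrates isolation.
2. Apply it only to somata in sister chambers (S). Image both sides, since somatic puncta verify labelling and axonal puncta measure crossover.
3. Inhibit axonal translation before axonal labelling (B) to establish background.
4. Throughout, keep the treated volume lower to oppose leakage, match pulses and fix immediately.
5. Count axonal puncta per tubulin-positive area at matched distances across independent cultures, so that conditions are comparable.
6. Shortlist targets with A above B, favouring those with A also above S. Do not subtract S, because somata are unlabelled in A.
7. Calculate (S − B)/(A − B) for every target, and retry with a shorter pulse if it is large. Crossover evidence covers just one membrane protein, and soluble proteins may show less.
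8. Confirm that about 24 hours of axonal siRNA lowers the signal, to check specificity.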